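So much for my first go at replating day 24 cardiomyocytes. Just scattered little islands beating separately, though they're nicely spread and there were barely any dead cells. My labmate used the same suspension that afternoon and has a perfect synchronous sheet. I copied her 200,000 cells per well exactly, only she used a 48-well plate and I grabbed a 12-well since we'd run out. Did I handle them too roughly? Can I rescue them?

Your handling was fine, as the good spreading and low death show. They were simply plated too sparsely. A 12-well has about 3.8 cm² per well against roughly 0.95 cm² in a 48-well, so you seeded at a quarter of her density. Matching it would take about 800,000 cells per well. Day 24 cardiomyocytes divide very little, so waiting won't close the gaps.

You can rescue them by replating into a smaller area:

- Give them three or four days from the first replating to recover, and coat the new wells beforehand.
- Lift them with the same dissociation method, pipette gently and count the live cells.
- Seed about 200,000 per well in a 48-well plate, or 65,000 to 70,000 in a 96-well plate if you're still out or have few cells. Expect some losses, so pool wells if you can.
- Use your usual replating medium with 10 µM Y-27632 for the first 24 hours. Synchronous beating should return within about a week.

If too few remain to be worth moving, the islands are good for immunostaining, and you can make the sheet from the next batch. Write the density in your protocol as 210,000 cells per cm² so that it transfers to any plate.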